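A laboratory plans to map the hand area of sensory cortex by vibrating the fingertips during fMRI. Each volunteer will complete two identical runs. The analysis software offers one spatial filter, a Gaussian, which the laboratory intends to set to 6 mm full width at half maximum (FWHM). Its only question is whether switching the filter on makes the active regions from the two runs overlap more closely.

Each run records the same underlying response with a fresh sample of noise. When the statistical map is thresholded, voxels near the cutoff pass in one run and fail in the other, so the two outlines differ. Averaging neighboring voxels damps these fluctuations, and in sensory mapping it improves reliability between runs.

Extra care is needed when a Gaussian is ranked against an anatomically constrained smoother and the winner's lead is credited to anatomy. At equal FWHM, the constrained method averages fewer voxels, so the comparison changes both the amount of averaging and where it happens. Such a claim requires matching the noise reduction first.

This laboratory has one filter and asks only about repeatability. There is no second smoother to match and no anatomical benefit to explain, so the ordinary paired comparison is correct.

1. Apply the same motion correction and alignment to both runs, placing them on one voxel grid.
2. Keep an unsmoothed copy of each run, and make a second copy with the 6 mm Gaussian.
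3. Fit the same task model separately to all four datasets.
4. Threshold each map by a rule chosen beforehand, within the same analysis mask.
5. Calculate Dice overlap between the two unsmoothed maps, and then between the two smoothed maps. Dice = 2C/(A + B), where A and B count the active voxels in each run and C counts those active in both.
6. Subtract the unsmoothed score from the smoothed score for each volunteer. Report the mean difference with a confidence interval across volunteers.

The result describes how well the map repeats, which is exactly what the laboratory wants to know. If the difference is reliably positive, conclude that the filter improves between-run overlap, and switch it on.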